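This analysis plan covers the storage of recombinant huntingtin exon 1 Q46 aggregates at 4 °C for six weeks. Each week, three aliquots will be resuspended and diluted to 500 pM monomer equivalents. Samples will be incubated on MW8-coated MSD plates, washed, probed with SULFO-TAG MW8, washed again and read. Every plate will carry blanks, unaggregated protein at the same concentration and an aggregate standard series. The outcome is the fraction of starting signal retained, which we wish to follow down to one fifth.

The planned dilution will be kept. Samples this dilute would read as blank in no-wash MW8/MW8 TR-FRET, which needs more than roughly 40 nM aggregate. These plates, however, are washed and read by electrochemiluminescence, where the same pair detects a few tens of picomolar. One fifth of 500 pM is 100 pM, which leaves a severalfold margin, and the standards will confirm this on each plate. We will interpolate each sample from its standard curve, divide by the week-zero mean and report the retained fraction with a confidence interval.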